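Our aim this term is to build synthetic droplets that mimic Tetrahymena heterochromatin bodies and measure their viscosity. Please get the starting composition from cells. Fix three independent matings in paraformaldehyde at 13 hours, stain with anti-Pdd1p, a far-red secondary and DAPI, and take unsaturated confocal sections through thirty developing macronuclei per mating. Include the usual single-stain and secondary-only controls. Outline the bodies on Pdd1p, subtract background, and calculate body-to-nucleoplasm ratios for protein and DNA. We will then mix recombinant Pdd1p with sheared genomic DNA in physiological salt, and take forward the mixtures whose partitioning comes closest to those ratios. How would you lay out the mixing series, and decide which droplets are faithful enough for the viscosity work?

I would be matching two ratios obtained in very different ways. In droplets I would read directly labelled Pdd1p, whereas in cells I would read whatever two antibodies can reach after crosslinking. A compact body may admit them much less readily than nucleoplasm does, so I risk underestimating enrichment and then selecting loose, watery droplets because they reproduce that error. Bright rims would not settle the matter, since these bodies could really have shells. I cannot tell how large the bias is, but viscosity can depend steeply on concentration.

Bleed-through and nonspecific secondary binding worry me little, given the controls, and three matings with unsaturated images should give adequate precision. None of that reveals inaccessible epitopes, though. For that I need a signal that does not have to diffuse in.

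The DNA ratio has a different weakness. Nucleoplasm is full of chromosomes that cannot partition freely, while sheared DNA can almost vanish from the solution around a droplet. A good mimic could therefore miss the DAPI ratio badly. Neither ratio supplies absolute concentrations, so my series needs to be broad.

Even for a loose DNA criterion, I need to know whether the bodies concentrate or exclude it. Can one dye be trusted for that direction? Limited experimental evidence from Tetrahymena suggests what argument could not: the bodies appear faint with DAPI but bright with an anti-DNA antibody. The likeliest reading is concentrated DNA that takes up DAPI poorly, with no established correction. Merely requiring some DNA in my droplets could therefore admit poor mimics.

I will add an antibody to double-stranded DNA and measure both DNA signals in the same Pdd1p-defined regions, expecting a ratio above one for antibody and below one for DAPI. I will also check the protein target against live, tagged Pdd1p.

My grid will combine 1, 2, 5, 10, 20 and 40 µM Pdd1p with 0, 10, 30, 100 and 300 ng/µL end-labelled DNA. Droplets qualify for viscosity work if they fuse, approach the protein target and reproduce any DNA enrichment qualitatively, since antibody intensity gives only relative staining.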